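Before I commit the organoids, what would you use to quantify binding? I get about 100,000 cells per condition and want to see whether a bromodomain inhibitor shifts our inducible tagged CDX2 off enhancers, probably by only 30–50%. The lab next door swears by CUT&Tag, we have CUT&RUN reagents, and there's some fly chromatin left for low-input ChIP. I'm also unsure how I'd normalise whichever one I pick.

I'd use CUT&RUN with an antibody against the tag. It suits transcription factors at 100,000 cells, and you have the reagents. CUT&Tag's high-salt washes can strip factors, and its bias towards open chromatin is awkward at enhancers. ChIP would probably be too noisy at this input for a 30–50% change.

For normalisation, add a fixed number of fly cells or nuclei to equal counts of your cells before bead binding, with a fly-specific H2Av antibody, aiming for a few percent of reads. Your sheared fly chromatin won't substitute for intact nuclei. E. coli DNA in the stop buffer is simpler, but only corrects for recovery and library preparation. Use the spike-in size factors in DESeq2, since scaling to total reads can hide a global loss.

Run four independent replicates, pairing vehicle and drug, with an uninduced control. Induce first, treat for only 2–4 hours, and blot for nuclear tagged CDX2, because bromodomain inhibitors can reduce transgene expression and mimic displacement. Check for a rise too, since extra protein could hide a loss of the size you expect. Spike-ins correct for neither, so if levels differ, titrate the inducer in the drug arm until CDX2 matches vehicle. For a BET inhibitor, BRD4 CUT&RUN makes a good positive control.

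Before committing, pilot two vehicle samples and one uninduced sample to check that replicate scatter is well below your expected effect. If signal is weak, try 0.1% formaldehyde for one to two minutes.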